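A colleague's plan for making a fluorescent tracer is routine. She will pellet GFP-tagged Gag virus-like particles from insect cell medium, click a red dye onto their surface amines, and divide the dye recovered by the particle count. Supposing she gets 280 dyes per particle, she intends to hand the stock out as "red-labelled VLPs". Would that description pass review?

Bulk fluorescence includes dye on any extracellular vesicles that co-purify with VLPs. In Gag-eGFP preparations from human cells, this chemistry puts most dye on the vesicle minority and detectably labels few VLPs. For insect material, she should treat the split as unknown until measured. That means labelling vesicles from mock-treated cells at her stock's vesicle concentration (total minus green particles), seeing whether they account for the signal, and imaging both colours at super-resolution. She should mark the tube "280 dyes averaged over all particles" and claim only the VLP fraction seen carrying dye.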